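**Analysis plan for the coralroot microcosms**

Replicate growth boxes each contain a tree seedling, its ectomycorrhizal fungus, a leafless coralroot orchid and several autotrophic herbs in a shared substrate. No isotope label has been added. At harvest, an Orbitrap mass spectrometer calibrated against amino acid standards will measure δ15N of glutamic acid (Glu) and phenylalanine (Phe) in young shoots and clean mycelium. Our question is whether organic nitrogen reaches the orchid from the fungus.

For Glu and Phe individually, we will express orchid δ15N as an excess over its box's autotroph mean and over its mycelium. Support requires both excesses over autotrophs to clear reference variability, and Phe to show the greater excess over mycelium.

Glu minus Phe will not decide the question. The fungus lifts Glu and the orchid lifts Phe, perhaps by 10–20‰, leaving an autotroph-like difference on any instrument. Since direct fungal comparisons remain scarce, we will inspect agreement between boxes before drawing conclusions.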